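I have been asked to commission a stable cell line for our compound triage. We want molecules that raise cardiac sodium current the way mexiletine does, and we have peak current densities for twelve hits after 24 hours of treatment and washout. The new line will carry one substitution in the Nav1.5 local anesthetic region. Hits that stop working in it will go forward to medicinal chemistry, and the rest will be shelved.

A drug's slow enhancement of current can require a different residue from its acute block. Mexiletine's enhancement persists in F1760A, the classic block mutant, and vanishes in Y1767A. An F1760A line would therefore have us shelving mexiletine itself.

I will specify Y1767A and advance hits whose treated-to-vehicle current density ratio falls from above one in wild type to about one in the mutant. Other compounds may bind differently, and the mutation might disturb folding, so I will try the hits on both mutants in transient transfections before anything is discarded.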